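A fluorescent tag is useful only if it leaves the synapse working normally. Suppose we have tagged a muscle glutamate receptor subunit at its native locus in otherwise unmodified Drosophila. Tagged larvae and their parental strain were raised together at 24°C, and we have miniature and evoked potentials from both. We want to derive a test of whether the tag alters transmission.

Expression comes from the native locus, with no Gal4 present. A muscle driver can lower quantal size and raise release by itself, especially in warm-reared larvae, and would need its own baseline. Here the parental strain serves.

If one vesicle produces a mean depolarization a, then n vesicles summing approximately linearly produce E = na. Each junction's quantal content is therefore n = E/a, its mean evoked amplitude divided by its mean miniature amplitude. Because the strains differ only by the tag, compare a, n and E directly between them.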